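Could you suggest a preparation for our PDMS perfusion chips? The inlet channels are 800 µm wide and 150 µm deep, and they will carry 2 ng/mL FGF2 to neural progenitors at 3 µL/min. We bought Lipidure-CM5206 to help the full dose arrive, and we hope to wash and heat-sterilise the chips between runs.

People usually apply Lipidure from pure ethanol, but that can leave PDMS as protein-hungry as before. Use 0.5 wt% in 1:9 (v/v) ethanol/chloroform instead. Swelling probably anchors the polymer, and the blocking can survive ethanol washing and heat sterilisation.

Working in a hood with glass and PTFE, briefly fill and empty the bonded inlets, testing a spare first and avoiding culture surfaces. Dry to constant mass to remove chloroform, then sterilise and rinse. Evidence is limited to albumin, so measure outlet FGF2 initially and after cleaning.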